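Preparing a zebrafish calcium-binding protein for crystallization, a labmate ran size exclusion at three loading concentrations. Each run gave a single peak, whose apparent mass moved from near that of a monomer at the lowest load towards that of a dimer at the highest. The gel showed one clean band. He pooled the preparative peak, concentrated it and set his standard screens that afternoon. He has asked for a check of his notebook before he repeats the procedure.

A quick verdict that he had mixed two separable species would misread these traces. That concern applies when monomer and dimer give resolved peaks and exchange over days. Cold storage may then build up the dimer, and separation just before screening matters because only one fresh pool may crystallize. His protein gives one peak that moves with concentration, which points to exchange faster than the column can separate. Any fractions would promptly re-equilibrate. Pooling the peak was right, and he can repeat the procedure unchanged, noting the concentration used.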